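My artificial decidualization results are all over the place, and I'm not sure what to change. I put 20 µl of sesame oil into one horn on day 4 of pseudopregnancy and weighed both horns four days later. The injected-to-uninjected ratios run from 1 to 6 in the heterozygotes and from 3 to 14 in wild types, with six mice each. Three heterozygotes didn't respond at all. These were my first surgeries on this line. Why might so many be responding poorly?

My best bet is inconsistent oil delivery, since your wild types vary widely too, though the heterozygotes may also have a real defect.

1. Oil may have leaked or missed the lumen, often leaving patchy swelling. Inject slowly near the oviduct end with a 30 gauge needle, pausing before withdrawal. Practice with dye on cadavers.
2. Timing or pseudopregnancy may have been off. Count the plug as day 1, operate at a fixed hour, and check corpora lutea and serum progesterone at collection.
3. Handling can decidualize the uninjected horn and shrink the ratio, so check your raw weights.
4. Gene dosage may matter, but three failures in six can't establish that.

Repeat with about ten littermates per genotype, blinded and interleaved. If only heterozygotes still fail, use ovariectomized, hormone-primed mice to separate uterine from ovarian causes.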